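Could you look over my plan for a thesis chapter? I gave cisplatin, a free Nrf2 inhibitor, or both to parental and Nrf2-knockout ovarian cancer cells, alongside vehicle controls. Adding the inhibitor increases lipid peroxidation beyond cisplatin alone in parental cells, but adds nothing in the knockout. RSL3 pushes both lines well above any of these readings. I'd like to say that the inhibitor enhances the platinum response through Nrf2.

Your data support that reading. A knockout can mislead when the drug must be reduced to work, as Pt(IV) conjugates must, and the missing gene also governs cellular reductants. Evidence on that varies between labs, so measure uptake and release if you ever move to a conjugate. Here you added cisplatin and the inhibitor separately, and neither needs reductive release. Your assay also has headroom. Go ahead and compare the inhibitor's added effect between genotypes across independent replicates, display the vehicle baselines, and describe the enhancement as Nrf2-dependent.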